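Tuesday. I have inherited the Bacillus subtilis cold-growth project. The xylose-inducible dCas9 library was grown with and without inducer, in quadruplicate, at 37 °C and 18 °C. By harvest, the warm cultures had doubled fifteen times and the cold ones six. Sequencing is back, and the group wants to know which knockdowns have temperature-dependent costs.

Can I just compare costs per generation? Only if warm log2 fold changes, plotted against cold ones, follow a line of slope 2.5. Escapers or count floors could flatten that trend, making ordinary essential genes look cold-specific. Slow knockdown would push the other way. Four replicates will simply repeat the bias.

If it bends, I need departures from the bend. Working in counts per million with well-covered guides, I'll call each temperature's uninduced mean b and each induced value x. A strain's doublings are then n = m + log2((x + 0.5)/b), where m is its culture's doublings. All eight induced samples go into one matrix for cyclic LOESS in limma. The adjusted n* becomes a count through b × 2^(n* − m), rescaled to the sample's original depth and rounded. Uninduced counts stay put.

Before testing ~ temperature * exposure in DESeq2, I must replot. A slope near one calls for an induction indicator, or I'd correct twice. A slope near 2.5 calls for generations induced.

I'm assuming most guides ignore temperature. Validation of this procedure is thin, so my candidates will need individual growth curves.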